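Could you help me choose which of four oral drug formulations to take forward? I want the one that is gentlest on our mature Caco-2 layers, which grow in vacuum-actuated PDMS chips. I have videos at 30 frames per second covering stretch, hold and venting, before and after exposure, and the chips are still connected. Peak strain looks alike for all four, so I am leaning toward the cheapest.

Most people would rank by peak strain, but PDMS sets that even when the epithelium is damaged. Rank by recoil instead, which healthy tissue can prolong by around half.

Fit each abrupt release, after any jump, to ε(t) = ε_rest + A·exp(−t/τ). Then trypsinize, confirm the cells are gone and refilm with unchanged pneumatics to obtain τ_bare. Favor the formulation that preserves the largest fraction of its pre-exposure τ − τ_bare.

Evidence across labs is mixed, so check that the differences exceed replicate scatter and agree with junction staining in companion chips.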